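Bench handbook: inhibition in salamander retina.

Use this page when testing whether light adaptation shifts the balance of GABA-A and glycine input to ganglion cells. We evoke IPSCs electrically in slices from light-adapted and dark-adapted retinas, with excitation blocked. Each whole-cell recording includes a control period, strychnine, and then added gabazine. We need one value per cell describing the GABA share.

1. Record a full voltage series in each cell and drug condition, using randomized 10 mV steps from −105 to +15 mV and a caesium/QX-314 internal. One holding potential can hide an input, because the two IPSCs may reverse 10–15 mV apart and up to roughly 30 mV negative to predicted ECl.
2. Confirm that both blockers together abolish the response, so that the strychnine-resistant current can be assigned to GABA-A receptors.
3. Subtract a fitted baseline and average over one stated window, since the components differ in duration.
4. Correct voltages for junction potential and uncompensated series resistance, so that subtraction compares like with like.
5. Fit splines to accommodate curvature, and calculate glycine as control minus strychnine.
6. Report g_GABA/(g_GABA + g_gly) from the slopes at −60 mV. Slopes reveal conductance even where little current flows, though distant synapses may be underrepresented.
7. Compare the two zero crossings, because support for a gap is mixed and retina may have none. Matching reversals justify ordinary current ratios.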